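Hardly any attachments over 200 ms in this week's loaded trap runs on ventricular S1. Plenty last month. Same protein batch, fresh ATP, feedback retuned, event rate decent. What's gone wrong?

The retuned feedback is my first suspect. Long cardiac attachments at high ATP come mostly from high resisting loads, so a loop that delivers less force removes that tail while leaving the event rate healthy.

The quickest check is to plot lifetime against measured force for both months, using identical analysis, and overlay a few detected events from each on the raw force. That should separate these causes, listed likeliest first.

1. The loop is too weak or slow. The points will follow last month's curve but stop short of the high forces, or the force will still be rising at detachment. Restore the old settings, and check the feedback sign, output limits and which bead is held stationary relative to actin polarity.

2. The loop is ringing or attachments are being split. Too much gain can pull heads off or confuse the detector. If you see oscillation during events or a new peak in the power spectrum, reduce the gain until a test step settles without overshoot. Even without ringing, brief covariance rises under feedback can register as detachments, including with peak-to-peak detection. Look for strings of short events with the load held between them. If you find them, reanalyze, merging only across gaps that both last less than twice the covariance window and show no return of motor-bead force to baseline. Do this before discarding short events or measuring lifetimes and forces. Check the merges by eye, since slow feedback or near-zero load can hide a real detachment.

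3. The fresh ATP changed the kinetics. Suspect this if clean events are shorter at matched force. The old stock may have contained ADP or, if you work below saturation, less ATP than you thought, making last month's data the misleading set. Check the dilution and compare stocks side by side. Absorbance at 259 nm confirms total nucleotide but cannot distinguish ATP from ADP.

4. The dumbbells are slack or the calibration is off. Compliant linkages slow the loading, and a wrong calibration shifts the force axis. Recalibrate and pretension a new dumbbell to your usual value, typically 4 to 5 pN.

For the next run, alternate old and new feedback settings on the same molecule. If neither those nor the old ATP restores the tail, thaw another S1 aliquot and check the chamber temperature, since a few degrees warmer noticeably speeds ADP release.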